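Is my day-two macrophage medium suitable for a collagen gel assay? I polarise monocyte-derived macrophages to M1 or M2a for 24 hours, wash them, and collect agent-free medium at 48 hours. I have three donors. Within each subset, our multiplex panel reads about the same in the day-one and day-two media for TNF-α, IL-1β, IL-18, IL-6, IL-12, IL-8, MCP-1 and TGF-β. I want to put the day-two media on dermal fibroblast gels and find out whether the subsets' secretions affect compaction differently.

Yes, go ahead with the day-two medium.

Collecting after a wash causes trouble when the cytokines that distinguish the subsets are released early and are not replenished. M1 cells can release most of their TNF-α, IL-1β and IL-18 on the first day, so discarding that medium can make the subsets look alike. In that case, you would rebuild the early secretions from recombinant proteins, leaving out the polarising agents.

Your panel, however, reads about the same on both days. The second collection retains each subset's measured profile, and the wash has dealt with the stimuli. A recombinant mixture would have no lost cytokines to restore.

Centrifuge the media and store them at −80°C. Apply them to polymerised gels alongside a plain-medium control, with equal serum throughout, preferably about 2.5%, since higher serum can mask effects. Photograph the gels at the start and at 24, 48 and 72 hours, and calculate percentage compaction as 100 × (1 − area/initial area). Then compare M1 with M2a within each donor.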